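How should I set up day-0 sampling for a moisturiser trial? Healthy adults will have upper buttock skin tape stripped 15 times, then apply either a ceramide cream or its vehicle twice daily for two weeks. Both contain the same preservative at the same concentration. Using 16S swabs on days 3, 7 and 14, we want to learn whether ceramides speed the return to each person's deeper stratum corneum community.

Many people would worry about the preservative killing bacteria, but it is matched between your arms.

The harder part is that one procedure both causes your injury and gives access to your reference. It is tempting to use one depth for both jobs. Yet an injury can remove everything of interest, whereas a reference needs enough left to outweigh contamination.

Here the bacteria sit mainly in the outer skin layers, and a swab of the fresh wound may collect almost none. Both arms would then be scored on their resemblance to reagent DNA. Recovery would look poor in each, and a real benefit of the cream could disappear.

Choose the two depths separately. Upper buttock skin can have no detectable bacterial DNA after about 15 strips, so keep that for the injury and take the deep baseline at about 10. Reports are mixed, so confirm this beforehand with 16S qPCR at 0, 5, 10 and 15 strips, choosing the deepest level that consistently exceeds air-exposed swabs.

On day 0, before any cream, mark three 2 cm² patches on one buttock for 0, 5 and 10 strips. Sample each once, with about 50 firm strokes of a moistened swab. On the opposite side, strip three patches 15 times without swabbing, and sample a different one at each visit.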